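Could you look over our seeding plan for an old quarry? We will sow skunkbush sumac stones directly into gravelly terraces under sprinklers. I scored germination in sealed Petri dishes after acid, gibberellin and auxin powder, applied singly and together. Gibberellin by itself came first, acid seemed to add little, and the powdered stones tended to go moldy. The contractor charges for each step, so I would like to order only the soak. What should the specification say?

Hold the bulk order until you have sown pilot plots on those terraces. Sealed dishes keep gibberellin against the stone, whereas sprinklers may wash it away unless scarification has let enough inside. Powder may also mold less in gravel. These explanations are unproven, but the ranking can reverse.

Randomize untreated seed, each single treatment, acid plus gibberellin, and all three together, with about 70 stones each. Apply acid first and powder last. Irrigate normally, count for at least two months, and specify whichever treatment gives the most live seedlings per stone sown.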